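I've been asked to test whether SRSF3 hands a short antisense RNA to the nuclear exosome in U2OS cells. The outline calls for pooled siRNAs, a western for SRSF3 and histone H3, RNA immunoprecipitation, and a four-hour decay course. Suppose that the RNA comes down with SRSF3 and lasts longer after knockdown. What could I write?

I'd be arguing for one particular step from the absence of an entire protein. Alterations seldom stay within their intended limits, because the same parts support several functions. I remember that replacing an enzyme's stem with a linker of the wrong length can cut its activity, possibly through misfolding, and make a sequence look essential for activity when it isn't.

My equivalent of the misfolded enzyme would be a cell that has become bad at nuclear decay altogether. The RNA would linger, and I'd claim a handover that might never happen. The immunoprecipitation would show only association.

There's a concrete reason to check. Knocking down SRSF3 in HeLa cells also brings down RBM7, ZCCHC8 and MTR4, the exosome's NEXT adaptor, which may stabilize even bound transcripts. I don't know that U2OS cells do this, so I'll blot all three in knockdown and control, and measure a promoter upstream transcript as a gauge of NEXT activity. Unless both checks come out normal, I'll write that SRSF3 promotes this RNA's turnover, and that loss of NEXT could account for the knockdown's effect.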